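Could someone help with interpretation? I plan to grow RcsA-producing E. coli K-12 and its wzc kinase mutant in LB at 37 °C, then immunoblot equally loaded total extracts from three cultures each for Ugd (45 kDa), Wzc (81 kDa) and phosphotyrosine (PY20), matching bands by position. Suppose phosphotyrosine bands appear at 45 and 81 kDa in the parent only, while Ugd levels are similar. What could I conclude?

Matching a phosphotyrosine band to a protein by position works best with purified proteins or simple mixtures, where little else runs at that size. A total extract has many proteins near 45 kDa, so the question is how many could give your particular signal. Here E. coli helps you, because it has far less tyrosine phosphorylation than the animal cells on which PY20 is commonly used. RcsA also induces both the capsule operon and ugd, making the kinase and its established substrate plentiful.

An unrelated protein could still bind PY20, and abundant EF-Tu runs nearby. However, nonspecific binding or phosphorylation by another kinase should persist in the wzc mutant. To mislead you, the other protein would have to depend on Wzc, migrate with Ugd and supply most of the signal. That is possible, but less likely than the known substrate appearing at its expected size.

The most credible alternative is a fragment of Wzc, whose heavily phosphorylated C-terminal tail would also lose its signal in the mutant. Your Wzc blot addresses this, provided the antibody recognises the C-terminal region and you inspect the whole lane at a long exposure. Breakdown would often give several bands, so a single clean 45 kDa band with no Wzc counterpart would make this unlikely.

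You could conclude that Wzc is required for both phosphotyrosine signals, most likely representing autophosphorylated Wzc at 81 kDa and phosphorylated Ugd at 45 kDa. Similar Ugd levels mean that the missing band reflects loss of phosphorylation rather than loss of Ugd. The blots alone would not establish direct phosphate transfer or an effect on Ugd activity or colanic acid production. To make the band assignment definitive, immunoprecipitate Ugd and probe with PY20, or show that the band shifts when Ugd is tagged.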